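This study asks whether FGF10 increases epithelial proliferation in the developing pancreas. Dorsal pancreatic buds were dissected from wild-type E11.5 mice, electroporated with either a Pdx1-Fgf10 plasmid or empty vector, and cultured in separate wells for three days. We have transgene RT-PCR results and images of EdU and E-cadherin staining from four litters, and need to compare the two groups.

In transgenic embryos, this construct calls for sampling every lung lobe, because FGF10 can apparently sustain lung cells that briefly use the promoter. Here the DNA entered pancreatic buds after isolation, so no lung received it and the standard comparison applies.

We will confirm transgene expression, then count EdU-positive cells as a fraction of E-cadherin-positive cells, blind to treatment. Each bud will contribute one value. Groups will be compared with litter as a blocking factor and empty-vector buds as controls, and we will report the difference with its confidence interval.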